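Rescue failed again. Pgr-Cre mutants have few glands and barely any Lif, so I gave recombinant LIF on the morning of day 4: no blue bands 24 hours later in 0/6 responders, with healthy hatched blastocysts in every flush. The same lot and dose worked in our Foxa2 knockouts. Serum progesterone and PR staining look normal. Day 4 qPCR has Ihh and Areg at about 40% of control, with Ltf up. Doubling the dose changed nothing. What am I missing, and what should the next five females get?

My best bet is that day 4 is too early. Low Ihh and Areg with high Ltf suggest weak progesterone signalling, even with normal serum progesterone and PR staining. Your Foxa2 mice mainly lack LIF, whereas these may also be slow to prime, so stop raising the dose.

I would split the five as follows:

1. Give three your usual LIF dose at 09:00 on day 5 (plug = day 1). Do the blue dye on day 6, confirm attachment with COX2 staining and flush negative horns.
2. Give two vehicle on the same schedule, since some may implant late unaided.

Your line's lag is uncertain, so check with day 5 qPCR when you can. If Ihh and Ltf never normalize, waiting is unlikely to help.

Late attachment can still give poor decidua, so next compare Bmp2 and Wnt4 in day 7 rescued mutants and day 6 controls. If they are low, try longer progesterone priming through induced diapause.

If rescue fails, collect one to two hours after LIF and stain for pSTAT3, Ki67, MUC1 and HAND2, with a LIF-treated Foxa2 knockout as the positive control. Persistent epithelial Ki67 with low stromal HAND2 supports progesterone resistance, though normal staining doesn't exclude delay. Absent pSTAT3 suggests a receptor problem, so check Lifr and Il6st. If Ltf stays high, try low-dose fulvestrant (ICI 182,780) on day 3 before LIF, at a dose that preserves implantation in controls.

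Finally, test artificial decidualization in ovariectomized, hormone-primed females to see whether the uterus can respond at all. Include Pgr-Cre/+ controls, since the knock-in removes one Pgr copy.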